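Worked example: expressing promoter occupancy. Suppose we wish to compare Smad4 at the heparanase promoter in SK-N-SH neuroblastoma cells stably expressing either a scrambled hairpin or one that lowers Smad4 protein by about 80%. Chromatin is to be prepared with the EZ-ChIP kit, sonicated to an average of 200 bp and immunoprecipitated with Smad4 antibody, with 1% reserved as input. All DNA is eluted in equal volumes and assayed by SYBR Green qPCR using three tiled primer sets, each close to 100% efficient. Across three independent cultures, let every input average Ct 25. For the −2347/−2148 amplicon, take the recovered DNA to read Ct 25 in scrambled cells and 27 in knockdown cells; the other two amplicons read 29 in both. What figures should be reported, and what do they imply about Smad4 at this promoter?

No IgG control is listed, so we should ask whether DNA sticking to beads or antibody could account for the signal. Such carryover should be similar in both cell lines and broadly similar along the promoter. Here one region stands four cycles above the others, and only that region loses signal when Smad4 is depleted. Even an unusually sticky sequence would have no reason to follow Smad4 levels, so background does not explain the pattern.

Because the input represents 1% of the chromatin and each cycle doubles the product, percent input equals 1% × 2^(input Ct − IP Ct). For −2347/−2148, this gives 1% in scrambled cells and 0.25% in knockdown cells. The other two amplicons each give 0.0625% in both lines. Report these values with their spread across the three cultures.

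The upstream region is thus enriched 16-fold over the other amplicons in scrambled cells and fourfold after knockdown, a 75% fall in recovery. If we treat 0.0625% as background and subtract it, the signal drops from about 0.94% to 0.19%, an 80% reduction that agrees well with the loss of protein. The remaining enrichment is what residual Smad4 would be expected to give.

Smad4 therefore specifically occupies the heparanase promoter in or near −2347/−2148, at a resolution of a few hundred base pairs, with no detectable Smad4-dependent signal at the other two regions.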